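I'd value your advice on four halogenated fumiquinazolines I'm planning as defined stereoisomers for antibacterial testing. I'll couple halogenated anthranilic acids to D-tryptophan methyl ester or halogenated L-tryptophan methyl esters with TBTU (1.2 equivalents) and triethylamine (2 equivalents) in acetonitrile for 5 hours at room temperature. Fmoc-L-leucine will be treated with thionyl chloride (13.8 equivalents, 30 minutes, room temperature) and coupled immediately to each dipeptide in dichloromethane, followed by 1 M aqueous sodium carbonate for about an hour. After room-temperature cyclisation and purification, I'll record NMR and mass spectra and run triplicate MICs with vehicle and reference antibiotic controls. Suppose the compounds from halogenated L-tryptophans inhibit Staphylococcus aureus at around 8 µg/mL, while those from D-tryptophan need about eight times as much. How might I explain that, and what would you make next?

The leucine acid chloride catches my eye, because activation can epimerise amino acids. Here, though, Fmoc protection, immediate coupling, mild carbonate and room-temperature cyclisation keep that risk low, and TBTU activates only the achiral anthranilic acid. Inverting either centre would also give a diastereomer distinguishable in your NMR spectra, so I'd work with the intended structures.

Eightfold is three dilutions, a credible difference. Indole halogenation could improve membrane entry or target binding, or the syn geometry from L-tryptophan could suit the target better than the anti. Your series changes both together, so I'd next make the unhalogenated L-tryptophan and halogenated D-tryptophan partners, keeping the anthranilic substituents fixed, and see which feature the potency follows.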